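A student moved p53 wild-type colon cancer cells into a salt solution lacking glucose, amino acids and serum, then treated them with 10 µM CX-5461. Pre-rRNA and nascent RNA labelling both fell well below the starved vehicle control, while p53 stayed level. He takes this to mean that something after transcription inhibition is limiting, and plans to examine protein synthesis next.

Such readouts arise in sequence: pre-rRNA falls, spare uL5 and uL18 inhibit MDM2, and newly translated p53 accumulates. Flat p53 can therefore reflect failure at any stage. With 1 µM CX-5461 in glutamine-deprived cells, the first stage can fail, which calls for titration. Here pre-rRNA fell, so the dose worked and his downstream reading is right.

He should proceed, comparing protein synthesis in starved and fed cells with a brief puromycin pulse, since suppressed translation is the probable cause. He should avoid refeeding before harvest, because glutamine can restore p53 induction.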